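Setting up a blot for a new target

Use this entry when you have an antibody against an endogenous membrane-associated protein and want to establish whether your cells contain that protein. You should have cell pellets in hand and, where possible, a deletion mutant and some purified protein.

1. Sonicate on ice with protease inhibitors to limit degradation, then add reducing Laemmli buffer.
2. Split each sample, keeping half at room temperature for 10–15 minutes and heating half at 95 °C for 5 minutes. Boiling can erase the band even of a small, globular protein that purifies without detergent.
3. Promptly run equal amounts side by side, since heat loss otherwise mimics poor antibody binding or low expression.
4. Choose the condition with the strongest band that the mutant lacks. Evidence is too sparse to predict which targets are sensitive.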